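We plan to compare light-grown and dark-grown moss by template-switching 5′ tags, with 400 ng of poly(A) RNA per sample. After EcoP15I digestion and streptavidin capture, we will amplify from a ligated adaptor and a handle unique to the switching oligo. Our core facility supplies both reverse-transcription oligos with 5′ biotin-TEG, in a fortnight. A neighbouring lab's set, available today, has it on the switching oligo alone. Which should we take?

Most people would fear that the facility's set will fill the library with poly(A) ends, but those fragments lack your unique handle and should not amplify exponentially.

The harder problem is a copying step that can make products able to pass every later selection. Enzymes act on whatever suits them. PCR of the plant bZIP60 message, for instance, gives a small spliced-size peak from wholly unspliced template, probably because of a hairpin.

With your neighbour's set, reverse transcriptase may reach the primer's free 5′ end and switch again. This is unproven, but such a product would carry biotin and handle, and would take reads from real transcripts.

Wait for the facility's set, because 5′ biotin-TEG on the oligo-dT primer suppresses byproducts containing its sequence. Use about 1.2 µM of each oligo, and keep the modification on both primers for roughly three cycles of second-strand PCR. The size of the benefit is unknown and the evidence slight, so measure the fraction of unfiltered pilot reads containing primer sequence in either orientation.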